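A hasty reader of a Halobacterium viability PCR would count all amplified DNA as coming from living cells, since a dye supposedly silences DNA in dead ones. Yet some dead cells escape. Salt weakens the dye, and their protein surface layer probably impedes it. Breaking up that layer with EDTA improves suppression.

In general, a target screened from a reagent responds too little.

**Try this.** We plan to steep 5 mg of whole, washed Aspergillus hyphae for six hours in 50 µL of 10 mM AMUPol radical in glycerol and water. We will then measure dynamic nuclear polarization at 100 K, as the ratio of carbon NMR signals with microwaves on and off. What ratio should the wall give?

Here too, a reagent must enter an unopened structure before it can act.

| Part | PCR | NMR |
|---|---|---|
| Agent | Dye | Radical |
| Target | Dead cells' DNA | Wall polymers |
| Probable obstacle | Protein layer | Dense wall packing |
| False conclusion | Cells are alive | Walls cannot be enhanced |

**Prediction.** The match suggests a shortfall. Limited experience with mycelium supplies its size: the ratio can stay near 1 however long you steep.

**Remedy.** The EDTA treatment is specific to the protein layer, and mycelium needs mechanical help. Grind it in the radical solution for 10–15 minutes before packing. Look for a ratio around 30 on the wall peaks at 99–105 ppm, and regrind if only the solvent responds.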